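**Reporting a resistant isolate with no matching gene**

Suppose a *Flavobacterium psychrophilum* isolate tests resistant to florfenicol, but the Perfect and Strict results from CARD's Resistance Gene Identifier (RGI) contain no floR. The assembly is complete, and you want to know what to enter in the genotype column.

**Background:** One full-length floR variant, despite 99% identity, falls just below CARD's bitscore cutoff in online RGI of 2023–2024. It is classed Loose and omitted unless nudged to Strict. If your isolate carries it and your release scores it similarly, that would explain the blank.

**Check:** Put a known carrier through your settings.

**Action:** Should floR go missing there too, first try `--include_loose`, looking for high identity across most of the reference. Cross-check in ResFinder, keeping imperfect matches. Enter "not detected" only when neither tool offers a convincing match.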